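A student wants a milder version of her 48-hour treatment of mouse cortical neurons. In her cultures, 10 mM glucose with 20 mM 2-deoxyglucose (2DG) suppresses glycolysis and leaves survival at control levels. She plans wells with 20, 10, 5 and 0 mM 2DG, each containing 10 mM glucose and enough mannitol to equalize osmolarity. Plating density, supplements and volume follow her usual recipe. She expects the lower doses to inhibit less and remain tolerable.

**1. Is she right to expect that less inhibitor will be gentler?**

Yes. That expectation can fail when glucose is reduced along with 2DG, because neurons may die more in a dilute mixture than in a concentrated one of equal ratio. All her wells contain 10 mM glucose, however, which she already knows is adequate with her highest dose.

**2. What does competition predict for her series?**

Flux follows v = Vmax × G/(Km + G + Km × D/Ki), where G is glucose, D is 2DG, and Km and Ki are their half-saturation constants. Lowering D at constant G shrinks the denominator and leaves the numerator alone. Each reduction therefore moves glucose flux toward its untreated value.

**3. How should she run and interpret the experiment?**

She should treat it as an ordinary dose-response series, with no additional glucose titration. She can measure NADH/NAD+ at about two hours, make her routine dead-cell counts at 48 hours, and compare each dose with the zero-2DG wells across independent cultures. She then picks the dose giving the inhibition she wants.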